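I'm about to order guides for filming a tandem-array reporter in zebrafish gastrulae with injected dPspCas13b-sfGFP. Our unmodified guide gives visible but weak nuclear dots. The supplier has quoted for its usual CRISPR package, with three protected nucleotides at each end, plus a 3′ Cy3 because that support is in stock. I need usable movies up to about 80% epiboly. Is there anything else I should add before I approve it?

Move the Cy3 to the 5′ end and remove all modifications from the 3′ end. Your guide's 3′ portion is the direct repeat that dPspCas13b must recognize, and a dye there can cost you even the weak dots you have now. On the 5′ spacer, Cy3 alone should make them clearer.

Write the order as “5′-Cy3-spacer-repeat-3′-OH, repeat unmodified, HPLC purified.” The supplier can use a standard support and couple the dye last, with mild deprotection. You may keep 2′-O-methyl phosphorothioate on the three outermost spacer nucleotides. Don't reuse this order for RfxCas13d, whose spacer is at the 3′ end.

Mix roughly 5.6 µM protein with 8.4 µM guide, let them assemble, and inject about 1 nL into one-cell embryos with the reporter plasmid at 50 ng/µL. Include your old guide and a non-targeting one. Judge nuclear dots by sfGFP, ignoring large nucleolar blobs, and confirm them by single-molecule FISH.

Evidence against altering the repeat is slim, and protection without a dye may be harmless there. You simply don't need it for imaging through gastrulation.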